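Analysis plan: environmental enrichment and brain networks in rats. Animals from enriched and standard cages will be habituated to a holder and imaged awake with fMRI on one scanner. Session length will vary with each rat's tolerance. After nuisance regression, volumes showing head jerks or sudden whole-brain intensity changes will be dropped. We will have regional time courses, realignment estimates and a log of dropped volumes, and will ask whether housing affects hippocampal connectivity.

We will test connectivity against the number of volumes dropped and the fraction kept, alongside mean framewise displacement. Displacement averaged after censoring can pass even when connectivity depends on how much data a rat lost. Each measure will be correlated with every connection across animals, and the resulting density compared with one obtained by permuting that measure. Unless all three overlaps exceed 95%, we will reconsider denoising or exclusions and retest before comparing housing groups. That target is a convention borrowed from human imaging, so we will also report the overlaps themselves.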